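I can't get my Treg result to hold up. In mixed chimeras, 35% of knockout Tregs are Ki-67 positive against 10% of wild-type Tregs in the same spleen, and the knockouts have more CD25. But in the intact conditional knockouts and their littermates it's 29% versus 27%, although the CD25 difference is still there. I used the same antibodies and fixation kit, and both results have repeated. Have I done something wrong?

Probably not. Both results fit Tregs competing for limited IL-2. With more CD25, knockouts can take it from wild-type neighbors, whereas in an intact knockout every Treg has the same advantage. Notice that the big change is in your wild-type cells, from 27% to 10%, while the CD25 difference holds in both settings and so looks intrinsic.

To test this, fix splenocytes immediately and stain for pSTAT5. I'd expect it to be low in wild-type Tregs from the mixed mice. Include parallel wild-type/wild-type chimeras to control for irradiation and the congenic marker, and compare each population with its counterpart there. If both controls sit near 27% Ki-67 positive, your gap is mostly wild-type cells dividing less. Then see whether three daily doses of IL-2/JES6-1 complexes narrow the Ki-67 gap.

Count absolute Tregs in the intact mice too, since a larger pool could have settled back to normal turnover.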